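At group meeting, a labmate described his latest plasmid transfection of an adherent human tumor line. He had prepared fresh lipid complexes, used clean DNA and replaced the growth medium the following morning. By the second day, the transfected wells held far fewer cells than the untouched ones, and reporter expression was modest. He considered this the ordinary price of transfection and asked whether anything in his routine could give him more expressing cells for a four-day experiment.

His technique is sound, but it leaves a likely cause of the loss untreated. Lipofection can activate caspases and send cells into apoptosis, and changing the medium next morning does not inhibit those enzymes. The most useful change is to have a pan-caspase inhibitor present before the complexes arrive and to keep it there. This can markedly improve survival as well as the percentage of cells expressing the reporter.

1. Prepare 50 mM Q-VD-OPh in DMSO. Z-VAD-FMK is another option.
2. Work out the addition as final concentration × well volume ÷ stock concentration. Reaching 100 µM in 500 µL takes 1 µL and leaves 0.2% DMSO.
3. Mix this into the complete medium on the cells and wait 20 minutes.
4. Pipette the complexes into that same medium.
5. Maintain the inhibitor for 48 hours. His morning medium change must contain it too.
6. At 48 hours, wash twice and return to ordinary medium for the remaining two days.

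On the first attempt, he should set up triplicates with inhibitor and with matched DMSO, plus untransfected wells. He should also include 10 and 30 µM, because 100 µM is not a known optimum, and settle on the lowest concentration that works fully.

For scoring, he must pool detached and attached cells, including those in any medium he removes, or he will underestimate death. Dye exclusion and fluorescence then give the yield, which is the total count multiplied by the live fraction and by the reporter-positive fraction of live cells. Less cleaved PARP or a smaller sub-G1 population would confirm that apoptosis was suppressed.

The evidence is narrow and does not establish a benefit for primary cells, RNA, reagents other than Lipofectamine 2000 or long-term growth. He should expect little if the death is caspase-independent, read signaling results cautiously and avoid the inhibitor when investigating anything that requires caspases.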